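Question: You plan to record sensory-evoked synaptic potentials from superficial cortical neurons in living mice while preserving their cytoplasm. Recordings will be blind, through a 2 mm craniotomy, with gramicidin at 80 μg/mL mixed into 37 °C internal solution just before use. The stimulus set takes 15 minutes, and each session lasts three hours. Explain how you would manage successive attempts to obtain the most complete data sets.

Model answer: The experiment consists of repeated tries, some of which will fail, within a fixed total time. Output therefore depends on how soon a failure can be recognised. Once the period in which successes normally occur has passed, further waiting displaces new tries, and a limit inherited from slower conditions can displace a great many.

Here the uncertain step is perforation, and the inherited limit is the 30–60 minutes allowed in slices. With warm, fresh gramicidin at this concentration, usable cortical patches in vivo perforate within about 10 minutes. Those whose series resistance remains above 100 MΩ reportedly never become usable. The slice allowance would waste 20–50 minutes per failed cell, longer than the stimulus set itself. These timings cannot be derived from theory, as their cause is unknown and they rest on limited experience.

I would time each attempt from gigaseal formation and follow resistance with −10 mV steps every 30–60 seconds. Stimuli would begin once it was stable below 100 MΩ. I would plot the early attempts, including failures, remaking the solution if most failed and following a few slow patches further if successes crowded the deadline. Unless those slow patches proved usable, every patch above 100 MΩ at 10 minutes would be abandoned for a new cell.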